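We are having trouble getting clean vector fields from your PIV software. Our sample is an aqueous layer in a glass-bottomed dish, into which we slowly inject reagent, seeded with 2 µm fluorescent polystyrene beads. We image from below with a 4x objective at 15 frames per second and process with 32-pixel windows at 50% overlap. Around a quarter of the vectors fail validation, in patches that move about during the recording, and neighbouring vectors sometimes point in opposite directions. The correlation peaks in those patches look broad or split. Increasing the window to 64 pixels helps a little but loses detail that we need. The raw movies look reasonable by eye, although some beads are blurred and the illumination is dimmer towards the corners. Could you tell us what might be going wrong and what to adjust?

Most likely you are recording several depths at once. A 4x objective collects signal from beads over a few hundred micrometres or more, and injection can drive flow one way at the surface with a return flow beneath. Two motions in one window give split peaks and opposing vectors, which larger windows cannot separate.

To check, play a failing patch slowly. Beads passing in opposite directions at the same spot point to depth overlap, especially if the direction changes as you refocus. Streaks suggest too long an exposure, while bare patches or clumps indicate a seeding problem.

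For depth overlap, subtract a minimum-intensity background image, then apply a high-pass filter and threshold to suppress defocused beads. This also helps with the dim corners, which would not explain moving patches. If that is insufficient, try a 10x objective with an NA of about 0.3, accepting a smaller field. If you only need surface flow, use sparse floating tracers instead.

The next suspect is excessive movement between frames, as local bursts can outrun 15 fps. Beads should move less than about 8 pixels for a 32-pixel window. Try 30 to 60 fps, with exposures short enough to keep streaks under a pixel or two, and use multipass processing from 64 down to 32 pixels, with window deformation if available, to preserve detail.

For seeding, aim for 8 to 10 sharp beads per window, and put the same concentration in the reagent so that it does not create empty patches. Briefly sonicate the stock, but avoid adding surfactant, which can alter the flow.

I would first reprocess an existing movie with filtering and multipass, then record a short, faster one at a known depth. Aim for under 5% rejected vectors. If peaks remain split, use a light sheet or spinning-disc confocal to isolate one plane, or reduce the seeding and track individual beads.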